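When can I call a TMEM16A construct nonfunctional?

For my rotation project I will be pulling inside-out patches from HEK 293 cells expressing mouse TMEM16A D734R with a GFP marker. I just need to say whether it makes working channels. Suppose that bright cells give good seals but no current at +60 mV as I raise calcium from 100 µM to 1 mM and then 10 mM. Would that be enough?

No. D734R gives exactly those flat traces with working channels in the patch. Its calcium activation is so impaired that 10 mM fails, and collecting more patches won't change that. Millimolar cadmium opens it robustly. On wildtype, cadmium is the weaker activator by a factor of about a thousand, but it is much less affected by this mutation.

Make up 140 mM NaCl, 10 mM HEPES and 10 mM CdCl₂ at pH 7.2. The two things to get right are keeping the cadmium millimolar and leaving out chelators such as EGTA. After your last calcium step, rinse and flow this over the exposed cytoplasmic surface at +60 mV. Make sure that the current goes away when you wash, and that patches from untransfected cells don't show it.

Don't read the response as proof of an undamaged calcium site, since where cadmium acts remains an open question. Getting nothing with either ion would be inconclusive. With a cadmium current that passes those two checks, write that D734R makes working channels that 10 mM calcium fails to activate.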